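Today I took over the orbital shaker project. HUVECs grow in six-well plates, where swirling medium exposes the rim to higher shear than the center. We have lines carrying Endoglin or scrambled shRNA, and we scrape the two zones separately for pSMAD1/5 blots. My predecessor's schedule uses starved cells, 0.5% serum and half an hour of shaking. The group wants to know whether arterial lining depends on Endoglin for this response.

Before booking the shaker, I should work out how much ligand is in the wells. Multiplying 0.005 by roughly 0.5–15 ng/mL gives 2.5–75 pg/mL BMP9. ALK1 responds half-maximally near 50 pg/mL, so the supply is borderline at best. Endoglin helps capture ligand, and I could end up measuring a dependence that an artery never experiences.

I will keep the main plates in complete medium with 20% serum, with no starvation, and treat the unshaken plates identically. I also need two harvests, at 30 minutes and 24 hours. With ample serum, losing Endoglin can leave the early response intact yet increase pSMAD1/5 once cells adapt. I will compare the lines within each zone and time.

One starved set, shaken briefly in 0.2% serum, will be my ligand-limited comparison. Because serum contains much besides BMP9, I will add BMP9 back to duplicate wells. Only a deficit that survives in 20% serum will count toward a requirement, and even that would need checking in vessels.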